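A formulation scientist would naturally assume that good drug release in standard simulated intestinal fluid predicts good absorption after a meal. But fed monkeys can have more acidic intestines, where the carrier polymer HPMCAS-HF barely dissolves and the drug probably crystallizes. The standard test flatters the tablet.

A standard can also be unkind. The protease caspase-8 looks poor at cutting gasdermin E in near-neutral buffer, yet does markedly better in mild acid. Nobody knows why, but comparisons confined to the usual buffer can underrate it.

In each case, performance at one conventional setting is mistaken for a property of the thing tested.

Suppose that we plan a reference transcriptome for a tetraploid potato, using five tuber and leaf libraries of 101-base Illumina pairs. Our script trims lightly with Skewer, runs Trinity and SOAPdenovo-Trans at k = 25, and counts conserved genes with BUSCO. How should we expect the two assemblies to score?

Trimming stringency is our pH, and the assemblers respond to it unequally. Expect Trinity to lead widely. A light trim usually adds a little to its completeness, while SOAPdenovo-Trans can fall to about half of what it achieves on strictly trimmed reads, probably because its graph copes worse with errors or adapters. Much of the gap could thus belong to our script.

Unlike the acidity of a gut or cell, trimming is ours to choose, so fit it to the assembler.

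1. Correct raw reads with Rcorrector. Keep the originals for variant analysis, as correction may erase differences between gene copies.
2. Retain light trimming for Trinity.
3. For SOAPdenovo-Trans, clip adapters in Trimmomatic, then apply SLIDINGWINDOW:4:15 and MINLEN:30. Accept losing close to a quarter of the reads.
4. Also assemble that strict set at k = 21 and with multiple k-mers, where SOAPdenovo-Trans can match or exceed Trinity.
5. Choose by BUSCO recovery, complete open reading frames and the fraction of reads mapping back.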